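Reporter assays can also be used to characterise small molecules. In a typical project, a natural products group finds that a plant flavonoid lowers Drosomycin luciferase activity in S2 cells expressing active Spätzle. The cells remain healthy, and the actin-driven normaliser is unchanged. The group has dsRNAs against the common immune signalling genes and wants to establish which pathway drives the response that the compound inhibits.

The assay must be characterised before the compound can be. It is tempting to silence Relish and attribute any lost signal to Imd. In S2 cells, however, the Drosomycin reporter requires both Dorsal and Relish for its response to Spätzle, while the upstream Imd components tested are unnecessary. Using Relish as a negative control could therefore lead the group to misclassify a Toll response. The informative knockdowns lie nearer the receptors.

First, calibrate without compound. Published experience is mixed, so the pattern needs checking in the cells at hand. Transfect reporter, normaliser, Spätzle construct and dsRNA together, and measure about two days later. Include GFP dsRNA wells with and without induction. Silencing MyD88, Dorsal or Relish should remove most induction, whereas silencing Dif, PGRP-LC, Imd, Tab2 or Kenny should leave most of it.

Second, let R be the reporter reading divided by the normaliser reading, and report 100 × R(knockdown) / R(induced GFP). The uninduced wells show where a complete block falls on this scale.

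Third, run the flavonoid beside MyD88 knockdown as the blocking control and Imd or Kenny knockdown as the specificity control, keeping the solvent equal throughout.

Fourth, show that the Imd-side dsRNAs inhibit an Attacin A reporter stimulated for four hours with heat-killed E. coli. If they work there and spare the Spätzle response, the compound is probably inhibiting a Toll-driven signal. If they reduce both, investigate accidental Imd stimulation. Test the flavonoid on Attacin A as well, since a compound acting on Relish could lower both reporters.

Finally, follow up any proposed target genetically. If silencing it raises a reporter, co-silence MyD88 or Imd to learn which adaptor is required, bearing in mind that this does not establish their order. Confirm its role in flies using several target genes, with and without infection. Adults rely chiefly on Dif for Toll responses, and other promoters or stimuli, including constitutively active Toll, need their own calibration.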